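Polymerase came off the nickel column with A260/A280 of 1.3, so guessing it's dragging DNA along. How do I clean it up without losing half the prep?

I'd rebind it to nickel and wash with high salt, then polish on heparin if needed. A ratio of 1.3 does suggest DNA or RNA, as clean protein reads about 0.6. First check that you blanked against elution buffer, and try the cleanup on a tenth of the prep.

- Dilute or dialyze to 20 mM imidazole or less, rebind, and wash with 10 to 20 column volumes containing 1 M NaCl until A260 levels off. Return to about 300 mM salt and elute. For a multisubunit enzyme, start with a gentler 500 mM wash.
- For heparin, dilute to 100 to 150 mM NaCl just before loading and run a gradient to 1 M. Free nucleic acid mostly flows through. Keep 10% glycerol present and avoid long low-salt dialysis, where polymerases often precipitate.
- If the ratio stays high, treat with Benzonase at about 25 U/mL with 2 mM magnesium and no more than 150 mM salt for a few hours in the cold, then repurify. Carryover can ruin assays, so test the final pool against labeled substrate.

Aim for 0.6 to 0.7, and keep every fraction until you've run a gel. Track recovery by gel or Bradford, because nucleic acid is inflating your A280, and removing it will look like losing much of your protein.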